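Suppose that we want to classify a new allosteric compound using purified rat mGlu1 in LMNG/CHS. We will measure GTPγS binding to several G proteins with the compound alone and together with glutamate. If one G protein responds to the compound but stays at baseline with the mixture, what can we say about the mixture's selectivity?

A GTPγS signal reports on the receptor, its ligands and its surroundings together. Write the response above the ligand-free baseline as R(G, L, E), for G protein G, ligands L and environment E.

The proposed reading is R(G, mixture, detergent) ≈ 0. Saying that the ligands exclude G also requires R(G, mixture, lipid) ≈ 0. Replicates and positive controls in detergent hold E fixed, so they cannot supply that second value.

Nor does one value imply the other. Truncated human mGlu5 in LMNG/CHS activates Gs with VU0424465 and loses that response when glutamate is added, while retaining Gq. In bicelles, the pair activates Gs. Whether rat mGlu1 behaves likewise is unsettled, so we must vary E.

The first lipid system to try is 12% DMPC:CHAPSO bicelles at 2.8:1. Share one preparation between these and detergent, and assay each G protein with neither ligand, each singly and both. Include receptor-free bicelles, and check that the receptor still activates Gq in lipid. If the missing response appears there, reject complete exclusion and report the loss as occurring in LMNG/CHS.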